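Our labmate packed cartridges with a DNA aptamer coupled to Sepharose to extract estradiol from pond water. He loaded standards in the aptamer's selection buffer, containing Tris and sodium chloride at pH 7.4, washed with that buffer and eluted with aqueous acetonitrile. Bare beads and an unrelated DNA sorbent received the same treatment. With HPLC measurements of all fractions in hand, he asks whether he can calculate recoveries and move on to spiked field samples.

He can go ahead. The buffer would deserve a second look if he were extracting a divalent metal. Such ions tend to stick to DNA sorbents in dilute buffer or monovalent salt whatever the sequence, inflating apparent recognition. For lead aptamers on Sepharose, the remedy is to load in 5 mM MgCl₂ at pH 6.0 and wash with 5 mL of it.

Estradiol, however, is uncharged at pH 7.4. It is not drawn to the phosphate backbone as a metal cation is, so that reason for changing the medium is absent. The selection buffer remains the sensible choice, since the aptamer was selected to bind in it.

For each fraction, he should multiply concentration by volume, divide by the estradiol mass applied, and express the result as a percentage. The fractions should sum to roughly the whole load. His existing controls cover ordinary adsorption to the beads or DNA. If the aptamer eluate meets his recovery target and clearly exceeds both controls, he can start on spiked pond water with the same buffer.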